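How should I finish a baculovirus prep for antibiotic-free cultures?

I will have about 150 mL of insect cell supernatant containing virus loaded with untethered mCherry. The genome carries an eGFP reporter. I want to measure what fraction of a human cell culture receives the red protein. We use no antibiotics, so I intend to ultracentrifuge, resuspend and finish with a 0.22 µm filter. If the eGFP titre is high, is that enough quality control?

The usual finish is to filter the concentrate and check its titre, but with your kind of stock that step does damage the check cannot see. Filtering concentrated baculovirus severely reduces delivery of passively loaded mCherry while barely lowering the eGFP titre. Green cells show that DNA was delivered, so you can have plenty of them from a stock that delivers protein poorly.

The change that matters is to filter before you concentrate.

1. Remove cells and debris at 4,000 × g for 10 minutes.

2. Run the dilute supernatant through 0.45 µm PVDF into a sterile vessel. This is your only filtration, and virus prepared this way delivers both protein and DNA well.

3. Split it among four sterile ultracentrifuge tubes at 35–38 mL each, balance them, and spin at 80,000 × g for 90 minutes.

4. Open the tubes in the cabinet, remove the liquid, and resuspend each pellet in 1 mL of ice-cold sterile PBS, pH 7.4.

5. Add non-saturating volumes to two sets of wells, keeping some untreated cells to set your gates.

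6. Run one set on the flow cytometer at 4–8 hours for mCherry and the other at 24 hours for eGFP. Each signal peaks in its own window, so a single next-day reading would understate protein delivery.

Use both readings for quality control, including whenever you change how the stock is handled. The early red reading also gives you the fraction of cells you are after.

Don't count on rescuing the final filtration by changing filter type or pressing the plunger gently, as no particular membrane or flow rate is known to avoid the problem.

With no antibiotics and no last filter, your protection against contamination is aseptic technique. Have sterile tubes, tips and buffer ready before harvest, do every open step after the early filtration in the cabinet, and leave the 0.22 µm filter out of this prep.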